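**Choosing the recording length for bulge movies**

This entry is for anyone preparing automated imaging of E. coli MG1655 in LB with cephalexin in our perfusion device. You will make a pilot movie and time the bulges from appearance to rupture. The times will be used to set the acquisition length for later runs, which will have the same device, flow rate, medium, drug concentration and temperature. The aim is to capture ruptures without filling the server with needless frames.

The pilot and the later runs share identical conditions, so the pilot's lifetimes can be used as measured. Perfused bulges do last longer on average than bulges on pads, probably because flow detaches some that then stay intact. That calls for a matched flow-only control when a delay is being credited to a perfused treatment. Here, any device effect is simply part of what the recording has to cover.

1. Run the pilot exactly as you will run the later sessions, because its purpose is to predict their timing.
2. Note when each bulge appears and ruptures, counting from drug addition. The acquisition must cover the wait for bulging as well as the lifetimes.
3. Keep long-lived bulges in the list, including detached ones that stay in view, since later movies can contain them too.
4. Extend the pilot if bulges you need to follow are still intact, because stopping early would understate the time required.
5. Set the recording to cover the late ruptures with some margin, and start the series with no additional control.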